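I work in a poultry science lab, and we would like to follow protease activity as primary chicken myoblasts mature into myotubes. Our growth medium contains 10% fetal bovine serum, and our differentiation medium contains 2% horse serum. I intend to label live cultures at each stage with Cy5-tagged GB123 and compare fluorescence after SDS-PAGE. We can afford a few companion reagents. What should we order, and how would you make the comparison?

Order the inactive amide GB125 and the inhibitor JPM-OEt, because your media can contribute a signal of their own. GB123 and GB125 both label serum albumin independently of the warhead, and SDS-PAGE does not remove that fluorescence. Expect a strong band around 66 kDa with either compound, particularly from growth medium. Since your serum changes between stages, total lane brightness could shift with no change in proteases.

At each stage, start with one hour of 50 µM JPM-OEt or 0.1% DMSO, then four hours of 1 µM GB123 or GB125. Include a probe-free culture, load equal protein and scan from top to bottom. Compare only individual bands that are inhibitor-sensitive and absent with GB125, looking first around 24–35 kDa.

Quenched GB119 should give much fainter albumin, so buy it if background interferes, bearing in mind that it may overlook cathepsin B.

Evidence for this behavior is limited and qualitative, and I would not assume that horse serum behaves identically. Let the GB125 lane establish the background for each medium.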